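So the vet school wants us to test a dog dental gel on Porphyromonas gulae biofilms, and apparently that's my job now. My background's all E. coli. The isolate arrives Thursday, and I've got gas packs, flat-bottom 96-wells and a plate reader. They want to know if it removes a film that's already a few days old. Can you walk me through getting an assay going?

I'd grow a three-day film, treat it briefly, and measure what remains with crystal violet. Run an untreated pilot first, since attachment varies between isolates.

1. On Thursday, streak onto anaerobic blood agar with hemin and vitamin K. Allow three to seven days at 37°C with gas packs and an indicator. Unlike E. coli, it needs media prereduced overnight and minimal time in air. Work at BSL-2.
2. Grow for one to two days in tryptic soy broth with 0.5% yeast extract, 0.05% cysteine, 5 µg/mL hemin and 1 µg/mL menadione. Freeze stocks.
3. Seed 200 µL at OD600 0.1 in tissue culture treated wells and incubate anaerobically for 72 hours. Try 0.01 in the pilot too, since its relative P. gingivalis can form less film when seeded heavily. P. gulae may differ, so keep whichever leaves more film after rinsing.
4. Remove the medium and apply gel, diluted enough to pipette, for its intended contact time. Include buffer, gel base if available, and gel in sterile wells, since residue can hold dye.
5. Rinse gently twice with PBS, dry, and stain with 0.1% crystal violet for 15 minutes.
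6. Rinse, dry, dissolve in 200 µL of 30% acetic acid and read at 590 nm.

Use six wells per condition on three separate days, reporting blank-corrected loss relative to buffer. Crystal violet also stains dead cells, so any killing claim needs colony counts. If the pilot film is thin, try saliva-coated wells.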